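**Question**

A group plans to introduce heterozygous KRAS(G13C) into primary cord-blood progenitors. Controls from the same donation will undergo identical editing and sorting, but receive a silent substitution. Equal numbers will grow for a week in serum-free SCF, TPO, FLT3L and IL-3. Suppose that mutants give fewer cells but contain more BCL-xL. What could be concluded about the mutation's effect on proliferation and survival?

**Model answer**

Editing damage is an unlikely explanation, because controls undergo the same procedure. The real limitation is that unlike cells meet just one level and kind of stimulation. What is right for one may be excessive for another. In brain-injured newborn mice, a dose that suits exendin-4 makes the related semaglutide seem ineffective, probably because low blood sugar cancels its protection.

The cocktail could similarly handicap mutants, so "they divide less but survive better" would be unjustified. We could conclude only that they yield less in this medium.

In iPSC-derived progenitors, this mutation can improve cycling and survival in SCF plus FLT3L while reducing yield under IL-3. Results vary among labs, and the reversal is only a possibility in primary cells. To settle it, compare SCF plus FLT3L with and without IL-3 alongside the full cocktail, across several donations. Calculate viable mutant-to-control ratios, and measure EdU uptake and Annexin V/7-AAD without gating out dying cells. Base any survival claim on those death measurements, since BCL-xL reports only on cells that lasted the week.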